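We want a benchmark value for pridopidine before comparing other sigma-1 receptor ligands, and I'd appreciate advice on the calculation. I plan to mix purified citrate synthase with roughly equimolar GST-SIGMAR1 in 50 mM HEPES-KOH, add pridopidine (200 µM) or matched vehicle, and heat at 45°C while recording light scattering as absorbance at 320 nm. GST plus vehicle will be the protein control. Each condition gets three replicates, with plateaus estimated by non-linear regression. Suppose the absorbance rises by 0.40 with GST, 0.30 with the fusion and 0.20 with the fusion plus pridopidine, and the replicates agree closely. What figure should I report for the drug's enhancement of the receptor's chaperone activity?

The signal at 320 nm reflects light scattered by aggregates, so I would define chaperone activity as the scattering prevented relative to GST. The fusion prevents 0.10 of 0.40, or 25%, and with pridopidine it prevents 0.20, or 50%.

Could the drug distort the reading? Its sulfonyl-substituted benzene ring should absorb negligibly at 320 nm, and any constant absorbance drops out of a rise from baseline. Precipitation is unlikely at 200 µM and would add signal.

Could it protect citrate synthase directly? If it did nothing to the receptor, it would have to suppress scattering by a quarter to a third on its own, so GST plus pridopidine would rise by about 0.27 to 0.30. That seems unlikely. The concentration is far below that at which general chemical chaperones work, it will barely shift the pH or ionic strength of 50 mM HEPES, and this small, soluble amine resembles neither the enzyme's stabilising substrates nor a strong detergent. Including GST plus pridopidine would check the attribution cheaply, and I expect it to stay near 0.40.

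I would report a twofold chaperone activity, meaning a 100% enhancement, calculated as (0.40 − 0.20)/(0.40 − 0.30), and state that protection rose from 25% to 50% at 200 µM pridopidine. The 33% fall from 0.30 to 0.20 describes the remaining aggregation, which is a different quantity. Keep the protein ratio and ligand concentration fixed when comparing other compounds.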